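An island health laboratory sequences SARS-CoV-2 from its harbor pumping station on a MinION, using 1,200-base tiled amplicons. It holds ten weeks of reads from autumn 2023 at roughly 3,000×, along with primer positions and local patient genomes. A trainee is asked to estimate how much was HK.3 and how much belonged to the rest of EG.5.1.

**1. Why might a standard barcode fit mislead, even with tight bootstrap intervals?**

It represents each lineage by one mutation profile. Residents shed genomes with further mutations, sometimes matching a neighboring lineage, and the fit compensates by reallocating abundance. The fault lies in the references, so it persists on any instrument, at any depth and in every resample.

**2. What should the trainee do instead?**

The trainee should run WEPP with the reads, primers, reference genome and full lineage-labeled mutation-annotated tree for that period. It places reads by parsimony, selects supported haplotypes and nearby candidates, and repeatedly fits and prunes them against depth-weighted allele frequencies. Only the final proportions are summed into HK.3 with its descendants and the remaining EG.5.1. If indistinguishable haplotypes straddle that boundary, the groups must be pooled.

**3. How can the laboratory tell whether this helped?**

An advantage on real nanopore wastewater is not established. The laboratory should simulate known mixtures of patient genomes with nanopore errors and try both approaches. It should also compare its estimates with clinical proportions, allowing about a week's offset.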